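Are disease genes unusually connected? Against random genes in an interaction network, they often seem so. But they concentrate in biological functions that have unusual connections anyway, and controls with the same mix of functions usually narrow the gap. Any group can look special if it is rich in something else that feeds the score.

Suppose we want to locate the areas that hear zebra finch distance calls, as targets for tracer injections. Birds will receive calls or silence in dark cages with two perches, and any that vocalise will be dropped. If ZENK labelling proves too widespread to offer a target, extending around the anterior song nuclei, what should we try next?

Silent controls, like random genes, leave a second contributor unmatched. Here it is movement, which itself induces ZENK around the song nuclei. Song can make half or more of zebra finches hop in darkness. If calls do likewise, we could inject a movement area believing it auditory. Unlike genes, replacement birds cannot be drawn from a database, so matching must be budgeted in advance.

1. Pilot the calls under infrared video and estimate the fraction p staying awake, silent and still.
2. Test about n/p birds to retain n, or twelve for six if half qualify.
3. Count hops, steps and wing movements blind, during the session and the preceding hour.
4. Before viewing sections, derive a cutoff from resting controls and apply it to both groups.
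5. Choose targets where still listeners exceed still controls.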